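When a fraction of the machinery can deliver the whole response, the response tells you little about the rest. Partly block cyclic AMP signalling in blood vessel muscle, and protein phosphorylation falls, yet a strong stimulus can still exert its full effect on calcium. Probably very little kinase is required. You see the impairment with gentler stimulation.

Or listen to an old mouse's ear. Its sensory hair cells can emit nearly youthful sounds even after many have died. Nobody is sure why, so I claim only a shared pattern: normal output, substantial hidden loss.

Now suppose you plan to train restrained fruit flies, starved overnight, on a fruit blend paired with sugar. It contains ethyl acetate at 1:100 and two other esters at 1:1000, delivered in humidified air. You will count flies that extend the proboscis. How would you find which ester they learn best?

You too are judging a hidden quantity through an output that tops out. Memory is your kinase, or your hair cell population, and odour is your stimulus. Make it strong, and barely learnt esters may tie with the winner. You cannot count memories as you would cells, so turn down the stimulus.

In honeybees, testing at training concentrations can hide unequal learning. In flies, suspect it and check. Offer every ester at 1:10,000, tenfold below your weakest training level, then at 1:1000 and 1:100. Make sure that other flies can learn and discriminate each at the lowest level. If all still match the blend, dilute again, and compare them at a shared dilution where their responses diverge.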